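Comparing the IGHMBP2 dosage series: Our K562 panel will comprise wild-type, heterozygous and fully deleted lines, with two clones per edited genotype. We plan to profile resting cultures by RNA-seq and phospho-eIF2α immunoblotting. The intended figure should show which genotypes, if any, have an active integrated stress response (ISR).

1. Include an ATF4-mApple translation reporter with an EGFP reference. Cytometry reveals a small increase that the planned assays overlook in full knockouts, though none is detected in heterozygotes.
2. Plot EGFP separately, because its decline can lift mApple/EGFP.
3. Split every genotype between vehicle and the ISR inhibitor ISRIB, because wild-type signal also dips.
4. Add back TagBFP-tagged IGHMBP2 against TagBFP alone, to test whether gene loss is responsible.

These controls leave the mechanism open. Mark an elevated genotype as consistent with mild ISR only when inhibitor and add-back each bring it significantly closer to wild type.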